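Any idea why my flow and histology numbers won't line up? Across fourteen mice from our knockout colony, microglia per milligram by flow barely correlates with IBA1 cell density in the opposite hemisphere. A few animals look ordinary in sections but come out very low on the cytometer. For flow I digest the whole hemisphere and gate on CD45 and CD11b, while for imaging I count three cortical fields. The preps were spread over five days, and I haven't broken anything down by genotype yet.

My best bet is variable recovery in the flow preps, since digestion and myelin removal recover only a fraction of the microglia and that fraction changes between runs. However, the very low animals could also be knockouts whose cells have left your gate. Before running more mice, plot flow count divided by histological density for each animal, grouped by prep day and colored by genotype.

1. If the low values cluster by day, suspect the prep. Total CD45 recovery should fall too, often with poor viability or more debris. Standardize enzyme lot, digestion time and myelin removal, and balance genotypes across days. Counting beads added just before acquisition correct for the volume sampled, but not for earlier losses.

2. If they follow genotype and total CD45 recovery is normal, suspect the gate. Altered microglia can change CD11b, CD45, scatter and autofluorescence. Reopen the files, inspect all live CD45-positive events with generous scatter gates, and look for a displaced population. Include the CD11b-low end, since microglia lacking Arp2/3 from development can stay CD45-low while some lose much of their CD11b, though other knockouts may not do this. Confirm any displaced population next time with CD64 and CX3CR1, and score CD11b within IBA1-positive cells in sections.

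3. If they follow genotype and total recovery is also low, the knockout cells may be dying or being lost during isolation. Compare your digest with cold Dounce homogenization, and check the discarded myelin layer for cells.

4. If neither pattern appears, consider sampling. Three cortical fields are a noisy estimate of a whole hemisphere, and IBA1 also labels other macrophages. Count systematically spaced fields across five or six sections, blind to genotype, and use dissected cortex for flow so the regions match.

Check whether genotype and day overlap, because if the knockouts were mostly processed together, you will need a small mixed batch to separate the effects. Also, if the true densities are similar across these fourteen mice, even good measurements will correlate weakly, so the very low animals are more informative than the correlation coefficient. If recovery stays erratic, use histology for abundance and flow for phenotype.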